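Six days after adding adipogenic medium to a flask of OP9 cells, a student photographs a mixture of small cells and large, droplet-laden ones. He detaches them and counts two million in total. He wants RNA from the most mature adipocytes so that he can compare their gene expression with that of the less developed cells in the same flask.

Most people would first spin the suspension, skim off the top and label the pellet as progenitors.

**1. Why would that mislead him?**

At this stage OP9 may form no floating layer. He should expect the whole range of about 7–40 µm in the pellet, including many cells over 35 µm, so his "progenitors" would contain the adipocytes.

**2. Can he simply discard the supernatant instead?**

No, because the evidence for pelleting is qualitative. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can give floating adipocytes, and the difference is unexplained. He should reserve a mixed, unspun aliquot, spin the remainder gently, and examine pellet, supernatant and surface for nucleated, lipid-rich cells. Comparing counts and diameters with the aliquot, especially above 30 µm, will reveal losses.

**3. How should he purify the mature cells?**

He can harvest and wash a floating layer if one appears. Pelleted adipocytes or defined sizes call for gentle size separation, such as deterministic lateral displacement in a micropillar array calibrated with his cells. Conventional fluorescence sorting can lose about half the large cells even at 10 psi. He should confirm maturity from diameter and droplet morphology together.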